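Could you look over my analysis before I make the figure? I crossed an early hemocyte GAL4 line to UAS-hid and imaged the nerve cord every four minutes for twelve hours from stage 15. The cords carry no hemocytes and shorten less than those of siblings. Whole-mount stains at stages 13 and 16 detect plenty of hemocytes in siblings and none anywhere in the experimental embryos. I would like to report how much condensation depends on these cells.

A rushed estimate would run too high if the bare cords concealed hemocytes stuck in the head. That happens with migration blockers, which leave cells secreting collagen IV anteriorly and add gut and cord damage. Your stains exclude this, since the cells are gone from the whole embryo before shortening starts. Go ahead with your figure. Divide each cord's lost length by its starting length, average by genotype, and subtract the ratio of the hid mean to the sibling mean from one. That gives the fraction of condensation lost without hemocytes.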